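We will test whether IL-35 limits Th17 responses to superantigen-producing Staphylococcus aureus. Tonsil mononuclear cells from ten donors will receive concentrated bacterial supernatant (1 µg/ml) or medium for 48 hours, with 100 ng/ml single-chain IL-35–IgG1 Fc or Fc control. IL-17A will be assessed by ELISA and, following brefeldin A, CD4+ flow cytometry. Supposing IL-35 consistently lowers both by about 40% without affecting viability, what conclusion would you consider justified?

If the conclusion later proved wrong despite clean controls, the likeliest blind spot would be the reagent. The Fc control accounts for the tag and ordinary Fc-receptor engagement, but cannot show that tethered, Fc-dimerised EBI3 and p35 behave exactly like native IL-35. Fusion could readily alter stability, avidity and potency. To reverse the interpretation, however, it would have to create a suppressive activity that the native cytokine lacks. That is less likely, since linking subunits generally preserves receptor specificity in this cytokine family, and suppression fits the recognised activity of IL-35. The concern chiefly limits extrapolation of the dose.

A second route would be a fall in IL-17A that merely reflected cell loss or a different cellular source. Preserved viability argues against toxicity, while intracellular staining places the reduction in CD4+ cells. Agreement between the two methods also makes ELISA interference or a simple secretion block unlikely. Neither alternative plausibly explains a consistent 40% fall in both measurements across ten donors.

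Provided the supernatant raises IL-17A above the medium control, the justified conclusion is that exogenous IL-35, supplied as an Fc fusion at 100 ng/ml, partially suppresses the Th17 response of human tonsil cells to secreted products of this S. aureus strain. At 48 hours, this mainly reflects responses of existing memory cells. The result supports the hypothesis, while leaving open whether IL-35 acts directly on those cells, how much of the stimulus is superantigen, and whether endogenous IL-35 does the same in vivo.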